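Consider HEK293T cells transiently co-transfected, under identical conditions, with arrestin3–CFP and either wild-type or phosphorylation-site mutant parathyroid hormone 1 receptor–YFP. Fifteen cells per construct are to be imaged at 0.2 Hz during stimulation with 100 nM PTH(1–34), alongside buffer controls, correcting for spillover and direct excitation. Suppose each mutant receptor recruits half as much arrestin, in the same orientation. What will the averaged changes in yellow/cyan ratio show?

Your signal starts with arrestin–CFP in the cytosol. Some moves onto receptor–YFP, where it loses cyan emission and produces sensitised yellow emission, while the rest stays behind as cyan background. With the same orientation, each complex transfers the same share of energy, so half as many complexes give half the transfer.

The first thing that could distort this is expression, because the ratio follows the fraction of a cell's arrestin that is bound. Transient transfection will make that vary considerably between cells. To hide the effect, though, the mutant cells would need about twice as much surface receptor per arrestin on average. Identical co-transfections of nearly identical constructs make that unlikely, and your direct YFP and baseline CFP intensities will let you check it.

Next, the complexes can move into endosomes. They still transfer energy there, so whole-cell measurements retain most of the signal, especially at the early plateau. Sampling every five seconds is adequate for that plateau, and your buffer controls account for bleaching and drift.

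Finally, the ratio is slightly nonlinear, since cyan falls as yellow rises. If wild-type recruitment quenched roughly 10% of total CFP emission, the mutant's 5% would give about 47% of the wild-type ratio change, which is a negligible departure from half.

You should see the yellow/cyan ratio rise after PTH with both receptors, with the averaged mutant response reaching about half the wild-type amplitude and the buffer traces staying essentially flat. Individual cells may overlap, but the averages should reflect the reduced recruitment.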